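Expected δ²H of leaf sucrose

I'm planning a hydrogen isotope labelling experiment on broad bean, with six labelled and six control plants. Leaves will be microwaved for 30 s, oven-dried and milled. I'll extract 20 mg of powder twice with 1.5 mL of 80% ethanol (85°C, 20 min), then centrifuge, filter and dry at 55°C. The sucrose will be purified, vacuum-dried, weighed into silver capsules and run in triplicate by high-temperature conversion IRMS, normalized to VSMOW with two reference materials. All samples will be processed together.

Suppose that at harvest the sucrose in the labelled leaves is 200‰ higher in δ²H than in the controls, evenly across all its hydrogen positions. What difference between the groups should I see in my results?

Your instrument converts all the hydrogen in the capsule to H₂, so it reports an average over every position in sucrose. The question is how many of those positions still carry hydrogen from the leaf. Of the 22 hydrogens, 14 are bound to carbon and should survive your preparation. The other eight are in hydroxyl groups and exchange rapidly with water and with the hydroxyl hydrogen of ethanol.

Two extractions in hot 80% ethanol provide ample time and an overwhelming reservoir. Roughly 3 mL of solvent contains about 100 mmol of exchangeable hydrogen, against well under 1 mmol in 20 mg of leaf powder. The hydroxyl label will be washed out, and those positions will then reflect the last solvent or moisture they equilibrated with. Processing everything together gives both groups the same hydroxyl background, but that makes the difference at those positions zero. Vacuum drying and normalization to VSMOW cannot restore it.

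Could the carbon-bound label also be lost? Active enzymes could alter the sucrose pool, but prompt microwaving should largely stop them, and sucrose is a non-reducing sugar whose carbon-bound hydrogens are stable under this extraction. Residual water would dilute the difference a little further, though thorough drying should make that minor beside the loss of eight positions.

You should therefore see a difference of about 200‰ × 14/22, or roughly 127‰, with the labelled group higher. Provided both groups have the same exchange history, multiplying the measured difference by 22/14 recovers the 200‰ difference in carbon-bound hydrogen. If you also need absolute δ²H values for that hydrogen, equilibrate aliquots with two waters of known composition and correct for the exchangeable fraction, or remove the hydroxyl hydrogens by derivatization. A result near 127‰ would be just what your assumed labelling predicts.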